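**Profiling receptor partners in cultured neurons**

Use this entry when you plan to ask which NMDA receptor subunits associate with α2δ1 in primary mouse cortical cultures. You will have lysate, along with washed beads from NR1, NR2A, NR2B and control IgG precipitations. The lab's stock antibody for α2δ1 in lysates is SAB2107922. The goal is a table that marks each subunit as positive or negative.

Blot all precipitates with Sigma C5105, against α2 N-terminal residues 1–15, before marking any subunit negative. Our stock antibody targets residues 527–576, and in at least one mouse brain region it shows α2δ1 with NR2A while largely missing it with NR1 and NR2B. Cultures may or may not behave alike, so take the precaution.

1. Heat the beads in reducing 2× Laemmli buffer at 100 °C for 10 minutes. This releases the protein and separates α2 from δ1.
2. Resolve the eluates on a 12% gel and transfer to 0.2 µm PVDF, so that the small δ1 chain is retained.
3. Apply C5105 to every lane, even if the stock antibody works well on lysate. A strong lysate band cannot tell you whether a receptor-bound pool will be detected.
4. For confirmation, apply HPA008621 to the lower part of the membrane. It recognizes δ1 and so supplies evidence from the other chain.
5. Compare each C5105 band near 150 kDa with the IgG lane, which measures nonspecific binding. Mark the subunit positive when its signal stands above that control.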